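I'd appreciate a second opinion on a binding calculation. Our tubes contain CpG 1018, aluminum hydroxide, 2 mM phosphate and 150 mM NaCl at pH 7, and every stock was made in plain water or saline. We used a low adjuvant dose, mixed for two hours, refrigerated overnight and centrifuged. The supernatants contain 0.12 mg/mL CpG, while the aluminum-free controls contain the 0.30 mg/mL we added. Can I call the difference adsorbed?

Yes, you can. Missing CpG becomes suspect when the mixture contains LDAO, often carried in with an antigen. At 0.05%, that detergent can remove free CpG, apparently by precipitation, even from clear saline at pH 7. It can mimic partial binding to negatively charged adjuvants and deplete the aluminum-free control too. Labs report mixed results on this, so if you ever introduce LDAO, compare aluminum-free recovery with and without it.

Your stocks were made in water or saline, and nothing in your tubes supplies detergent. Your control also returns everything you added, so the ordinary calculation applies:

Bound fraction = 1 − (0.12/0.30) = 0.60.

Report 60% adsorbed, or 0.18 mg per mL of suspension, along with the variation among replicates. That is plausible, because aluminum hydroxide is positively charged in low phosphate and a small dose has limited capacity. Divide 0.18 mg/mL by the adjuvant concentration to get the loading. If you want maximum capacity, vary the CpG concentration and fit an isotherm as usual.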